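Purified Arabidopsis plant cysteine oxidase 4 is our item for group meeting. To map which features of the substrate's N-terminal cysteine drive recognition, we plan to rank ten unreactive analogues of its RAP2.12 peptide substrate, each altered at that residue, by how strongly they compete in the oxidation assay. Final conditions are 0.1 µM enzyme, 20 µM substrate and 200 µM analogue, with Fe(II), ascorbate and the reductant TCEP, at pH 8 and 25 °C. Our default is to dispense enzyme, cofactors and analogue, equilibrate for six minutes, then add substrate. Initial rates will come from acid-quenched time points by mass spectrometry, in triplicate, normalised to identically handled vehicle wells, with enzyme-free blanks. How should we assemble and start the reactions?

If an analogue is recognised well, it should occupy the active site and lower the rate relative to vehicle. What else could give us that lower rate? Iron sequestration is conceivable, although a single modified cysteine should be a modest chelator compared with the enzyme's own site, and you are supplying Fe(II). TCEP should stop thiol analogues from tying up substrate as disulfides, and the blanks cover non-enzymatic oxidation. With 0.1 µM enzyme, binding won't deplete either peptide.

That leaves the six minutes before substrate arrives. We are calling this equilibration, but an oxygen-activating iron enzyme is sitting in air with Fe(II) and reductants at pH 8. Free iron oxidises readily there, and ascorbate recycles it, generating peroxide and radicals that can damage a metal site. I don't know how much activity would be lost, but nothing stated shows that the enzyme survives the wait.

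Would the vehicle wells cancel that out? Only if every well lost the same fraction. Yet these analogues differ at precisely the residue that coordinates iron. One might shield the site, another might promote oxygen activation without being turned over, and another might not bind. A protective binder would look too weak, and a damaging one too strong. Triplicates would reproduce that distortion, and enzyme-free blanks couldn't reveal it.

Does the wait buy us anything? Even at a modest association rate of 10,000 per molar per second, a peptide at 200 µM equilibrates within a second or two. Unusually slow binding is possible, but it would show as curvature in the time points you already collect.

So I would drop the enzyme preincubation. Premix substrate and analogue in buffer with TCEP at 25 °C, add ascorbate and fresh Fe(II) just before starting, and start each reaction with enzyme from a concentrated stock kept on ice.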